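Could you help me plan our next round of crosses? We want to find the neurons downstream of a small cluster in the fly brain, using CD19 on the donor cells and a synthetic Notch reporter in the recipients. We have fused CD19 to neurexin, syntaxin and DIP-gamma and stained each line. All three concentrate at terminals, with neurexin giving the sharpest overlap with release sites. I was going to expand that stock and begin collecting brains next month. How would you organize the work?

Hold off on expanding it. All three of those targeting domains can label unconnected neurons while looking properly presynaptic. A little ligand at ordinary membrane contacts is probably enough, so ranking images will not find the specific one.

First, add two constructs. Put the CD19 ectodomain after neuronal synaptobrevin's transmembrane segment in one and at syndecan's amino terminus in the other. Use a receptor with the neuroligin intracellular domain.

Second, and most important, audition every ligand in the antennal lobe, where mistakes are recognizable. Use one sensory class as donor and a broad set of projection neurons as the only recipients, with membrane GFP. Tally uniglomerular neurons belonging to other glomeruli, and keep only ligands that stay at the no-driver background. Repeat this whenever you raise the dose.

Third, take the survivors to your cluster and record how often each target appears per hemisphere. Syndecan may pool in cell bodies and label the donors themselves. Findings vary among groups, so verify that known non-partners stay dark here as well. Confirm new targets by paired recording or electron microscopy.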